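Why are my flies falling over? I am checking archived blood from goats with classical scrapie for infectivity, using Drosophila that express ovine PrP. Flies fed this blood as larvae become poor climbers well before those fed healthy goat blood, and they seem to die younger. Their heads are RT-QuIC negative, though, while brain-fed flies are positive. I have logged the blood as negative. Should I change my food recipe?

This pattern can arise when PrP flies eat blood from a prion-infected animal. They develop accelerated motor decline and die early, yet lack the detectable seeding that follows brain exposure. The agent in blood may be scarcer or may propagate differently. Withdraw those negatives, because the poor climbing may be your signal.

Keep the recipe and test whether the effect needs PrP. Feed both bloods, matched for anticoagulant and storage, to your line and a non-PrP line with the same driver. Follow three vials of 15 same-age, mated females per group. At each timed tap test, calculate 0.5 + (top − bottom)/(2N) from the zone counts and total N, then compare per-vial slopes over age. Compare lifespans by log-rank test.

Significantly faster decline with scrapie blood in the PrP line alone is a presumptive positive, regardless of head RT-QuIC. If both lines suffer, suspect general toxicity and repeat.

The evidence is limited and comes from deer and sheep, so check your rule on blinded goat samples of known status and confirm positives independently in donor material.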